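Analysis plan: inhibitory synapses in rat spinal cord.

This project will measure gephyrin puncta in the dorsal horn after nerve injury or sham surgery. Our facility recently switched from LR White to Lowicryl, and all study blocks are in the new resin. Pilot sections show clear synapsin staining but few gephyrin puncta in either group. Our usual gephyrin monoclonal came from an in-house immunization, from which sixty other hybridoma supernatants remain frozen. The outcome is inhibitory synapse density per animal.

Counting will wait until the archived clones have been screened. A processing change can nearly abolish one clone's labeling and spare its siblings, so the pilot need not reflect scarce gephyrin. We will leave the resin in place, since removal damages ultrastructure.

**Prescreen.** We will transfect about half of a COS-1 culture with gephyrin and a marker. Three days later, cells will be pelleted, fixed and embedded exactly like the cords. Supernatants will be applied to 400 nm sections in 96-well plates and scored from 0 to 4 for selective labeling of marked cells. Scores of 2 or more advance. Roughly half may still fail on tissue, and a few useful clones may be missed.

**Decisive test.** Performance in this material is unknown, so finalists will be titrated on serial 70 nm sections from several study rats, with synapsin and an independent gephyrin antibody. Puncta should generally span two sections, appose terminals, and avoid nuclei and excitatory synapses.

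**Measurement.** Ranking will use reference-defined synapses detected per volume and per total candidate puncta. The best clone will serve both groups, and the runner-up must reproduce any loss after injury.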